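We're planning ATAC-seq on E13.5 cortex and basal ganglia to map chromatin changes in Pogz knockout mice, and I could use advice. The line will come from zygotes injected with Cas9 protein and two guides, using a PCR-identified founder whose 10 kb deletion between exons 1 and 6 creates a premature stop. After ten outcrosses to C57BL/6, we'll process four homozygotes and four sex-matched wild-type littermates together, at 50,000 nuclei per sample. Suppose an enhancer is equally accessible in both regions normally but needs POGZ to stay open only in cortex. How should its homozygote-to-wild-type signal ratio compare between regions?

Let's set the enhancer's wild-type accessibility to one in both regions. Without POGZ it closes in the cortical cells that depend on it, so Tn5 inserts less often and we recover fewer fragments. In basal ganglia it stays open. Because we compare the same sequence between genotypes within each region, sequence bias and consistent regional differences in preparation largely cancel.

We should ask whether the deletion really removes POGZ function. A premature stop doesn't guarantee that the RNA disappears, and downstream initiation or altered splicing could produce a shortened protein. To erase our contrast, though, that product would have to be made in sufficient quantity, reach the nucleus and keep the enhancer almost fully open. After a 10 kb deletion with an early stop, substantial loss of function is more likely, and modest residual activity would only soften the drop. A western with an antibody against the C-terminal region would check this more usefully than measuring leftover RNA.

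We should also consider which cells supply our 50,000 nuclei. At E13.5 the cortex contains some interneurons arriving from the ganglionic eminences, along with vascular and other cells. If the enhancer stays open in those, they leave a floor under the mutant signal. They would have to supply most of the enhancer's normal signal to hide the effect, and they are a small minority at this age. Likewise, a little cortex in the basal ganglia dissection would lower that ratio only slightly.

So, after normalising across the bulk of unchanged peaks, we expect a homozygote-to-wild-type ratio clearly below one in cortex and close to one in basal ganglia. Purely as an illustration, if 70% of the cortical signal depends on POGZ, we would see roughly 0.3 against 1.0. The design suits that comparison, and we would assess it directly as a genotype-by-region interaction.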